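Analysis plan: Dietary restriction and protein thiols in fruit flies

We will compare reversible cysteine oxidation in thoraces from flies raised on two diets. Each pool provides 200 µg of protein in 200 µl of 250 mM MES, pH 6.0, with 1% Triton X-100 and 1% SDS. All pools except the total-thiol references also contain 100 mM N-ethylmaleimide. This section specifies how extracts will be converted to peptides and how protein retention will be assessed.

Extracts will enter SP3 bead cleanup at their existing pH, with a planning assumption of at least roughly 90% capture. Forecasts built on native solubility or like-charge repulsion would overstate losses, apparently because ethanol aggregates denatured protein onto the beads anyway. The customary shift to pH 7 or above is therefore omitted.

After DNA shearing and 30 minutes at 55 °C, each extract will be mixed for five minutes with 2 mg of carboxylate magnetic beads in 40 µl. We will add 400 µl of absolute ethanol, shake for five minutes and separate for two. Two 80% ethanol washes will precede on-bead digestion in 50 mM HEPES, pH 7.7, with 2 µg each of Lys-C and trypsin. Two eluates will be combined.

Because the supporting evidence does not cover insects, a spare pool will be processed first. Binding loss is defined as supernatant concentration multiplied by supernatant volume over input mass, using matrix-matched calibration. Losses clearly exceeding 10–20% will prompt checks of background, ethanol fraction, bead dose and shearing. Peptide yield will be reported independently.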